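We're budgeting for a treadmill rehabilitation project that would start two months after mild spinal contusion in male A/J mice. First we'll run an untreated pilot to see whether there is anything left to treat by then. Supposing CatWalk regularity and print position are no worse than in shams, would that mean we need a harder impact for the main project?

Your choice of A/J changes how I'd read that pilot. Even shams of this strain have irregular stepping and abnormal paw placement, and those readouts can miss a deficit that is still there at two months.

Look at girdle support (time on both forepaws or both hindpaws alone) and four-paw support, which detect it. Compare both against A/J shams, check the effect of adjusting for speed, and score the Basso Mouse Scale too. At 60 kdyn, A/J mice lack the plantar stepping needed for gait analysis. Keep the mild impact and expand the pilot's outcomes.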